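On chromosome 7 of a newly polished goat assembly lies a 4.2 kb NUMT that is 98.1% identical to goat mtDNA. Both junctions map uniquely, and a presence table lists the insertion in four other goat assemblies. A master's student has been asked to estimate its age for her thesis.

**1. What does the table leave untested?**

It says nothing about the interior bases, which polishing may have replaced with true mitochondrial sequence. A 90% copy raised to 98% looks roughly fivefold too young.

**2. How can she check them?**

She should extract the other four copies by their flanks, confirm that they were assembled independently, and compare all five identities against the same mitogenome.

**3. When may she date it?**

She may proceed if the values nearly coincide. If hers is several points higher, she must first recover its sequence from flank-anchored raw long reads or amplicons.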